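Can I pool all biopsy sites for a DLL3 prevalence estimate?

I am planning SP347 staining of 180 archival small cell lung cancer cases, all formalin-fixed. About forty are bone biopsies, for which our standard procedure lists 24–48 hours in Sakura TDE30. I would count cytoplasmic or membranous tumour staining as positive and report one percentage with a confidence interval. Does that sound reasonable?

Best answer: Check the bone protocol before pooling. It is tempting to assume that acid only removes signal, making your percentage a safe minimum, but the error could run both ways.

In formalin-fixed cell blocks, that exposure, which exceeds the manufacturer's recommendation, clearly weakens the granular cytoplasmic staining of small cell lines. It can also make DLL3-negative cells stain along their membranes. The evidence for this second effect is slender, just A549 cells with no quantification, and neither effect has been established in bone. Here is how to test your process.

1. Fix known negative and low-positive tissue in formalin for 24 hours. Avoid Cytolyt, which weakens DLL3 staining by itself.
2. Cut each sample in two. Keep one half undecalcified and run the other through the archival protocol for the full 48 hours.
3. Stain both halves with SP347 and a negative reagent control.
4. Compare pattern and intensity. New staining in the negative tissue means that the process makes false positives, and the same staining in the reagent control points to detection background. Loss in the low-positive tissue means that weak and negative results cannot be relied on.

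If you find false staining, start by trying an indeterminate category for membranous-only cases and restaining undecalcified or gently decalcified tumour from those patients. Do not call them negative, because real DLL3 also sits on membranes and pattern is not a proven way to separate true from false staining in tissue. The other bone cases are not cleared either, as they could be under-scored.

For future biopsies needing long decalcification, use Kristensen solution (1:1 8 N formic acid and 1 N sodium formate, pH 2.2). It causes no detectable loss in cell blocks over 24–48 hours, but give it the same check.

Score the undecalcified cases normally, and pool the bone cases if both controls are unchanged. Otherwise, hold their membranous-only, weak and negative results, request better material, and report prevalence for the undecalcified cases with the bone group listed separately.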